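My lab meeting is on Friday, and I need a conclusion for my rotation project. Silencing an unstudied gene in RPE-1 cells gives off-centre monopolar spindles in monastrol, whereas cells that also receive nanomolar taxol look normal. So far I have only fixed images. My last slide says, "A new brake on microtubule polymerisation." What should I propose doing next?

Change the slide to "Involved in spindle microtubule dynamics, direction unknown." Removing a protein that helps build microtubules can produce the same off-centre asters, taxol rescue included, so "brake" could be backwards.

Propose measuring spindle regrowth after cold treatment, with a time-zero sample, and testing the purified protein on tubulin. Slower regrowth after silencing, together with enhanced polymerisation in vitro, indicates a promoter. The opposite pair indicates a brake.

This warning has thin support, and other groups' findings are mixed, so let those two tests decide for your gene.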